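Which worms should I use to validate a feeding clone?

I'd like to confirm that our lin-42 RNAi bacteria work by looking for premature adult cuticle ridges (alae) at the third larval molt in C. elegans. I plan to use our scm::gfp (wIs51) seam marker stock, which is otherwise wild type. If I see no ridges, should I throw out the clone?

First feed it to unmarked worms as well. In lin-42(ox461) null mutants, wIs51 wipes out nearly all precocious alae. That isn't established for RNAi, but the same effect would make a working clone look useless.

Raise both strains on one batch of the bacteria at 20°C, uncrowded and never starved. Examine at least 20 each at the third molt by differential interference contrast, comparing how many have any alae and how many have complete alae. Keep the marker if both show ridges equally. Otherwise, judge the clone by the unmarked worms.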